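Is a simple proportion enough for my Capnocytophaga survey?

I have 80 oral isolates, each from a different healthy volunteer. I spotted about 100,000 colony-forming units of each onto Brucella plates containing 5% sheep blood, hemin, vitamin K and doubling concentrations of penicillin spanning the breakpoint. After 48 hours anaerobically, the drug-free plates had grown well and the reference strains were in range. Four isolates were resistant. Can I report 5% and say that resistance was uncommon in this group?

Yes. A low penicillin resistance rate in Capnocytophaga deserves suspicion when it comes from gradient strips, which can give MICs that are too low and make resistant isolates look susceptible. In that case, the susceptible isolates need confirming by agar dilution. Your penicillin was already in the agar at doubling concentrations, so you used the reference method itself, and your controls behaved properly. There is no strip bias to investigate and no reason to adjust the figure upward.

Divide 4 by 80 and attach an ordinary binomial interval. Each isolate came from a different person, so treating them as independent is reasonable. The Wilson 95% interval is about 2% to 12%.

You could write: "Penicillin resistance was uncommon in this collection, occurring in 4 of 80 isolates by agar dilution (5%; 95% confidence interval, 2% to 12%)."

State the breakpoint and culture conditions in your methods so that others can compare their figures with yours, and keep the conclusion to the healthy population you sampled.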